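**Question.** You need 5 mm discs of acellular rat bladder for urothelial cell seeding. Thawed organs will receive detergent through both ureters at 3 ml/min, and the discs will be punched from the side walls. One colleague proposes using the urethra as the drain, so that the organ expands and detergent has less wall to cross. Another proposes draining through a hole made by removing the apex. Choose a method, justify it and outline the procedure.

**Model answer.** The first proposal relies on holding liquid back inside a compliant container. This may shorten the path inward, but extraction also depends on the path outward. Where liquid is retained, what it has dissolved probably has time to bind again, and the pressure that expands the container probably harms its fabric too.

Here the retained liquid is detergent carrying DNA, and the fabric is the matrix on which the new cells must grow. Although the mechanism is unconfirmed, the outcome in rat bladder is known. Filling leaves at least twice as much DNA, thins the wall and removes much of the collagen and glycosaminoglycan. The discs would be both dirtier and depleted, and any poor growth might be blamed on the cells.

The apex should be removed, because free drainage gives better cell removal while sparing the matrix, and the side walls remain available for punching. Cannulate the ureters with 26-gauge needles, start the pump and confirm that fluid leaves the cut without distending the organ. If it does not, clear or extend the cut. Perfuse 1% Triton X-100 for six hours, deionized water for one hour and 1% SDS for two, then rinse for 24 hours, keeping the outlet open throughout.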